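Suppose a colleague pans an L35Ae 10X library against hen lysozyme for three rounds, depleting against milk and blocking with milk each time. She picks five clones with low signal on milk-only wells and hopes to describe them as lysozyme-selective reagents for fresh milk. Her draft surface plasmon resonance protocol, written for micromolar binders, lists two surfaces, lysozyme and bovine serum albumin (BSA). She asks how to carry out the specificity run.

Clones like hers emerge from a depletion that removes only some binders, and only those recognising the forms presented. On this scaffold, survivors can bind immobilised, calcium-depleted α-lactalbumin, milk's lysozyme homologue, about as tightly as lysozyme. Masking by other milk components is one unproven explanation. Her draft would miss such binding, and low background doesn't exclude it.

The main correction is a third surface carrying bovine α-lactalbumin. Fresh milk calls for the calcium-loaded form, which might behave differently. She should inject all five clones at 0.078–10 µM over each surface and compare affinities individually. Parent scaffold at up to 10 µM will show whether binding is inherited.

Her claim also requires competition on lysozyme-coated wells with homologue-free blocker. She should pre-incubate subsaturating binder with buffer, lysozyme, BSA or native α-lactalbumin titrated to about 100 µM. If α-lactalbumin inhibits and BSA doesn't, the clone cross-reacts. Inhibition solely by lysozyme supports her claim, while none by lysozyme suggests binding to plastic or adsorbed protein.

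She should retain clones that discriminate sufficiently, or else try reselection with another blocker and α-lactalbumin counter-selection, then test again.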